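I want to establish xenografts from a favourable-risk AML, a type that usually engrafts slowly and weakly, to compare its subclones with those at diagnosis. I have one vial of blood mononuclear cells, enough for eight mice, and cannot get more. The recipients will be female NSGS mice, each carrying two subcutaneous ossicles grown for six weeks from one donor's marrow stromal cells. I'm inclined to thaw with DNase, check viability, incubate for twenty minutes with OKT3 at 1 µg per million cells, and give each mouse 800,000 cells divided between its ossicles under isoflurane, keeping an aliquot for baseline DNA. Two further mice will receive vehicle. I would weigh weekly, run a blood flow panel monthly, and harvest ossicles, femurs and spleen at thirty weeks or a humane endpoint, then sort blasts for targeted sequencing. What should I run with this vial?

The vial holds more than blasts, and thirty weeks gives minor populations a long time to expand. T cells are the obvious threat, since graft-versus-host disease could end the experiment before a slow leukaemia appears. OKT3 coating usually controls them after intravenous injection, but I am less sure that coated cells will be cleared from inside an ossicle, where they sit beside monocytes that can cross-link the antibody and activate them. Laboratories report mixed results on whether the route matters.

Even successful T-cell removal leaves the patient's B cells. Like most adults, this patient probably carries EBV, and I would be placing any infected cells in an immunodeficient host without the T cells that restrain them. A fast graft might outrun the resulting lymphoproliferation, but mine may not. I cannot put a figure on the risk, although all eight mice would share it, and monthly bleeds would only reveal it after the vial was gone. CD19 is a poor handle for removing these cells because some favourable-risk AML, especially t(8;21), expresses it, and I could discard a subclone. CD20 should spare the blasts.

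Normal or preleukaemic stem cells could also produce a myeloid graft in NSGS mice, but sequencing for the diagnostic lesions should expose that. Donor stroma will be excluded by sorting. Blasts may stay in the ossicles or migrate, and my harvest covers both possibilities. Selection by the host's cytokines limits how I interpret clone frequencies, but is a fair price for engraftment.

I will replace the OKT3 incubation with a single combined CD3 and CD20 magnetic depletion after the DNase thaw, taking baseline DNA from the depleted cells that I actually inject. The beads will cost some blasts, so I will divide whatever I recover among the eight mice, accepting a somewhat lower dose. The vehicle controls, monitoring, harvest and sequencing will go ahead as planned.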